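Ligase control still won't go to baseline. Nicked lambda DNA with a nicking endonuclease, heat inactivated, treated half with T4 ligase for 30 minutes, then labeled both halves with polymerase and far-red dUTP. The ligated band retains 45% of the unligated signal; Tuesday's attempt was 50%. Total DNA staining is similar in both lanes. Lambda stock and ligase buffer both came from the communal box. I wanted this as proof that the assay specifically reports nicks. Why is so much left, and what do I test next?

My first suspect is the communal ligase buffer, since its ATP and DTT deteriorate with repeated thawing. Next is background in the lambda itself, because polymerase can label damaged sites that ligase cannot seal and fill in the cos overhangs. If you load reactions directly, the dUTP may also contribute, since some stocks contain fluorescent impurities that run with the DNA on agarose.

Run unnicked and nicked lambda, each with no ligase, ligase in old buffer and ligase in new buffer. Try 400 cohesive-end units per 20 µl for an hour at room temperature, then inactivate at 65°C for 10 minutes. Include a no-polymerase control with the full amount of dUTP.

- If the band appears without polymerase, pass all reactions through P30 gel-filtration spin columns before loading and check that this control goes blank.
- If new buffer fixes it, make single-use aliquots and carry on.
- If unnicked lambda is about as bright as your residual band and the no-polymerase lane is blank, the ligation probably worked and that is your baseline. Use fresh lambda, or block existing ends with Klenow exo minus and ddNTPs, then clean up before nicking.
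- If unnicked lambda is dim but both ligations stay bright, clean up after nicking to remove salt and surviving nickase, then use new ligase overnight at 16°C. Religating HindIII-cut lambda will check its activity.

If lambda stays troublesome, switch to a supercoiled plasmid, which has no ends to label. Signal that appears with nicking and returns to the unnicked level with ligation is the evidence you want, though the assay can still label some double-strand ends in real samples.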